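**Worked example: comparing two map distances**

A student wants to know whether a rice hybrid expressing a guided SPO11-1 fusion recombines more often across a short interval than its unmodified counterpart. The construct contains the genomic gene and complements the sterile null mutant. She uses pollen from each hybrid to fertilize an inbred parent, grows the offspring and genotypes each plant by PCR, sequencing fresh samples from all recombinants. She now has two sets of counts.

When pollen nuclei are typed directly, false recombinants can rival real ones, and mixed parental pollen is needed to measure them. Here the pollen produced plants whose genotypes were individually verified, so that background does not arise. The loss of function associated with cDNA fusions is also irrelevant to her complementing genomic construct.

She should simply divide recombinants by offspring scored, counting one hybrid meiosis per plant, and report the ratio between crosses with its confidence interval. Targeted stimulation remains uncertain across laboratories, so an increase deserves a repeat cross.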